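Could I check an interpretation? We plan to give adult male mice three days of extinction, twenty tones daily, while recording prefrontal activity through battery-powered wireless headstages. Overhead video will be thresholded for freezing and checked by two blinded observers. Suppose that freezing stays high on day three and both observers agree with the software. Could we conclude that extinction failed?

Your animals will be wearing one instrument while another judges their fear by how little they move. When apparatus can itself produce the sign being scored, all judges of that sign can agree and still be wrong.

Here, a mouse may prop its headstage on the floor or wall, nose down or head tilted, probably to relieve the load. It could be resting or freezing. Counting those bouts could hide successful extinction, and dropping them discards real freezing. Evidence is thin, but this can leave even adult males unscorable, by eye too.

So that conclusion needs a pilot first. Film habituated, unconditioned mice for a full session with and without the device, adding a side camera. If it causes propping or raises immobility beyond daily variation, lighten or support it and repeat. If ambiguity stays common, measure extinction in a separate cohort without devices, under the same protocol.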